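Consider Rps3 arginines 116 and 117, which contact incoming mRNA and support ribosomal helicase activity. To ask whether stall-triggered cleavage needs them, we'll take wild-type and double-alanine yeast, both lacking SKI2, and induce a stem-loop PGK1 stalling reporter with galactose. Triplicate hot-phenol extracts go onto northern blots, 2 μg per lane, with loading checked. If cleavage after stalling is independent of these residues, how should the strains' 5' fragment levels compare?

Fragment abundance reflects reporter supply, stalling frequency, cleavage and fragment turnover, so comparing the strains assumes that everything but cleavage cancels. Deleting SKI2 in both removes the main route for clearing the 5' fragment.

Stalling might not cancel, because the mutation affects the helicase that confronts the hairpin. That would matter if wild-type ribosomes often unwound the obstacle, leaving room for a weaker helicase to stall much more frequently. However, the long, stable PGK1 reporter stem loop is already a strong block, so both strains should be near the ceiling for stalling. Any residual difference should favour more fragment in the mutant, making poor unwinding an unlikely explanation for a loss.

Reporter supply could also differ, since equal total RNA does not guarantee equal galactose induction in a ribosomal mutant. The full-length band in each lane reveals this, and expressing fragment relative to full-length plus fragment largely corrects it.

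If cleavage is independent of these residues, the strains should show similar 5' fragment levels, particularly as a fraction of total reporter RNA. A marked drop in the mutant would argue against that independence.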